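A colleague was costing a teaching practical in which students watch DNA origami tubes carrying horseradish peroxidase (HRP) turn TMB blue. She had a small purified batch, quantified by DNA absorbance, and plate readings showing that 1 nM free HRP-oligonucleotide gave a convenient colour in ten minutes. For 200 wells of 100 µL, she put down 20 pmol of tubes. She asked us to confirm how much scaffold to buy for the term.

Most people would add a margin for purification losses and order. That assumes a mole of tubes works like a mole of free conjugate. At pH 5, even tubes with four capture strands can be about fivefold slower with o-phenylenediamine, and worse with TMB. With occupancy unknown, empty tubes could explain some or all of that fivefold gap. Conversely, well-loaded closed cages can give about 9–10 times free HRP's turnover with ABTS at pH 7.5. Laboratories' results are mixed and the reason is untested, so she should check her own batch first.

She should run tubes at 0.1–40 nM beside 1 nM conjugate in the class's buffer and TMB. From blank-corrected initial slopes, r is the rate per mole of origami divided by the rate per mole of conjugate. The class needs 20/r pmol. She should then add pilots and repeats, and divide by purification recovery.

If purchasing cannot wait, 200–400 pmol before extras and losses is a possible downside allowance, but it is unmeasured and the pilot must replace it.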